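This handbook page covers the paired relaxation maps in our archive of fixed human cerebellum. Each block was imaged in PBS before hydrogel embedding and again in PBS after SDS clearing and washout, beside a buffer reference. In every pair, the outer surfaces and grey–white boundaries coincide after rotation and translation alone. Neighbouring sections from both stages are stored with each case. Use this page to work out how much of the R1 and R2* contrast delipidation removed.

1. Compare the two PBS scans directly. For each rate, take C = R(white) − R(grey) and report 1 − C(after)/C(before). This overstates the lipid contribution when cleared tissue has expanded and diluted its contents, which calls for a further scan at restored size in 47.5% 2,2′-thiodiethanol. Our pairs align without scaling, so both tissues have kept their volume and that scan is unnecessary.
2. Use one set of masks for both scans, trimmed away from tissue borders, because voxels containing both tissues reduce the apparent difference.
3. Confirm that the reference rates agree between sessions, because a shift in temperature or acquisition could pass for an effect of treatment.
4. Examine the stored sections for leftover lipid, because white matter is the last to clear and incomplete extraction leaves some lipid contrast behind.
5. Examine them for iron as well, because its removal also lowers contrast, particularly in R2*.
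6. Record the outcome as contrast lost on clearing, because the procedure can extract more than lipid.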